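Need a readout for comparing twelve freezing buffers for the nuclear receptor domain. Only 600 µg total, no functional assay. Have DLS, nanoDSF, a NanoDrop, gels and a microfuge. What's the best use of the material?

I'd measure soluble recovery after freezing and thawing, with DLS to catch smaller aggregates that a microfuge leaves behind.

1. Dilute concentrated stock into each buffer to make 80 µL at 0.5 mg/mL. That uses 480 µg, leaving 120 µg for confirmation.
2. Split each into four 20 µL portions. Keep one on ice and put three through three identical freeze-thaw cycles.
3. Run low-volume DLS before spinning, correcting for buffer viscosity, and recover the sample. Use the intensity distribution, since number weighting hides aggregates.
4. Spin cold at top speed for 10 minutes and compare supernatant A280 with the unfrozen control, using matched blanks. Use gels if additives absorb. Rank buffers by this recovery, because scattering can hold steady when protein has already aggregated and the particles have simply stopped growing.
5. Run nanoDSF on the best few supernatants, looking for an unchanged unfolding curve, since a high melting temperature alone doesn't predict freezing survival.

If the buffers tie, add cycles. For a ligand-binding domain, a preserved thermal shift with a known ligand is a good stand-in for function.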